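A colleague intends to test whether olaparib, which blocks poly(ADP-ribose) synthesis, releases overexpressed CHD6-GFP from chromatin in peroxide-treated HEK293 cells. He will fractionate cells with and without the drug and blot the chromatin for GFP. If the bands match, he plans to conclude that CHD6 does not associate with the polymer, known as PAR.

Any drug-dependent difference attributable to PAR arises from polymer present in the drug-free cells. Overexpressed CHD6 already strongly lowers peroxide-induced PAR in HEK293 cells, even with its degradation inhibited. Olaparib may have little left to remove, so matching bands cannot exclude association, any more than a blank co-immunoprecipitation could.

He should blot total PAR beside GFP-only cells to interpret the fractions. To test association, he should incubate PARG-inhibited extract with biotin-PAR beads, wash and blot for GFP, with biotin-only, GFP-only and CHD4 controls. I recommend doing the bead experiment first.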